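How can a large change leave a measurement almost untouched?

Bacteria in a culture well form a ring at the surface and a film on the bottom. The usual assay stains both and dissolves them together, so a heavy ring can hide substantial growth of the bottom film.

In inflamed mouse lungs, a treatment that removes conventional dendritic cells can leave the overall dendritic cell count level, because inflammatory ones increase meanwhile. In each case, one number adds up parts that behave differently.

**Exercise**

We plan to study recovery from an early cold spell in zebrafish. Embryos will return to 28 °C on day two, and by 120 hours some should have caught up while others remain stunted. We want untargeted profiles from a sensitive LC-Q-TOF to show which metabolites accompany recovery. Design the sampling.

**Solution**

One treatment produces two outcomes here, and summing across outcomes muffles whatever belongs to just one. Recovered larvae could mask stunted ones as the ring masks the film, or offset them as the lung subsets do. We might wrongly conclude that all had nearly recovered.

Unlike lung counts, a blended extract cannot be subdivided afterward, so score and freeze larvae individually. One can supply as many quality-filtered features as ten, although experience across labs is mixed. Check with tubes of one, two and ten. Provided singles retain the metabolites needed, extract each in 500 µL of 80% isopropanol and analyze 8–12 per condition, covering both outcomes. Pool spare controls only as a technical reference.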